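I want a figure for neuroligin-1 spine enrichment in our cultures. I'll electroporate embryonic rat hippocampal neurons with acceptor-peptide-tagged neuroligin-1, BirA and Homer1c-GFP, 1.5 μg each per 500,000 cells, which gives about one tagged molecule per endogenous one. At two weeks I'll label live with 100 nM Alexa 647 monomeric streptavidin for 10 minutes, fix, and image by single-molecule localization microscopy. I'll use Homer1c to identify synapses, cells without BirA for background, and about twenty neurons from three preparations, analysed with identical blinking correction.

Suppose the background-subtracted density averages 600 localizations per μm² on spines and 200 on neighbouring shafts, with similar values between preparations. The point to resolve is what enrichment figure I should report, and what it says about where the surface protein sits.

Your tagged protein has to be biotinylated, reach the surface, bind the probe and survive fixation before it is counted. Biotinylation occurs before surface delivery, so incomplete modification should reduce spine and shaft counts alike. Live labelling leaves the intracellular pool dark, and ten minutes allows only modest uptake. Monomeric streptavidin is small enough to enter the cleft and cannot crosslink its target, while any probe lost during washing should be lost similarly from both compartments.

The extra protein could fill synaptic binding sites and spill onto the shaft, lowering the ratio. For that to matter much, those sites would have to be nearly full at native expression, with little capacity to expand. You have only about doubled the pool, and neuroligin-1 tends to recruit additional synaptic partners as its level rises. Some dilution is possible, but the gross spillover associated with heavy overexpression is unlikely here.

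At the imaging step, each dye gives several localizations, but that factor largely cancels with the same dye and blinking correction, and your cells without BirA account for nonspecific binding. The final density is per projected area, so shape could contribute. A fully captured sphere has four times its projected area in membrane, against about 3.1 for a cylinder, giving a rough bias of 1.3-fold. That is well short of your difference.

I would report about threefold enrichment on spines over neighbouring shafts (600/200), as a ratio of background-subtracted localization densities for surface tagged neuroligin-1 at roughly twice the normal total expression. The protein is concentrated at Homer1c-positive spines, with a real extrasynaptic pool on the shaft at about a third of the density. This does not mean that three quarters of the molecules are on spines, since that share also depends on the total spine and shaft areas.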